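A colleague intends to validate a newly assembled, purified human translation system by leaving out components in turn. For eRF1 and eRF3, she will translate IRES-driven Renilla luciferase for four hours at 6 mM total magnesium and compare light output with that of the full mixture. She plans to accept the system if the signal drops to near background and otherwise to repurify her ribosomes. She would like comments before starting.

The acceptance rule could send her back to repurify perfectly good ribosomes. Under these conditions, leaving out both release factors costs only a little luciferase activity, so a bright reaction does not prove contamination. The defect appears as a portion of the product running in slower, RNase-resistant bands. Labs differ in what they find, so she should check her own reporter at her intended time and magnesium concentration, as follows.

She should put a tag on the reporter's N-terminus and prepare a complete reaction, one lacking both release factors, and one lacking eEF2. The last shows what a real loss of synthesis looks like. From the first experiment onward, each should be divided between the activity assay and a Western blot.

Before choosing a gel, she should find the next in-frame stop and the end of the transcript, allowing 0.11 kDa per extra codon. A stop 30 codons downstream would add about 3.3 kDa, and the gel must resolve that. Shifted bands can be barely visible, so she should read the entire lane and scale up weak reactions. If abundant His-tagged eEF1 distorts the lanes, nickel resin is one way to remove it.

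She should also digest an aliquot with RNase A at 0.1 μg/μl for 15 minutes at 32 °C and run it beside untreated material on a neutral-pH gel, which keeps peptidyl-tRNA intact. A band that loses its shift was peptidyl-tRNA, while one that keeps it points to a longer polypeptide.

If omission cuts activity sharply, her original assay can stay. If activity remains high with shifted bands, she should score the shift as her evidence of factor dependence. If it remains high without a shift, she should measure peptide release directly and blot each cell-derived component, at the amount used per reaction, for eRF1 and eRF3 beside standards at 1/50 of the working dose. She should then repurify whichever component carries them.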